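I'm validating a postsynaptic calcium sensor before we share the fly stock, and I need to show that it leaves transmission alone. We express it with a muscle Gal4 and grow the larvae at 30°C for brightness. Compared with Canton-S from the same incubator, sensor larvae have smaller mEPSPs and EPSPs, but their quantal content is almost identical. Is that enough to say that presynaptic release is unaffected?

No, you still need driver heterozygotes without the sensor. Grown that warm, they may release about 50% more quanta than Canton-S to make up for smaller minis, so your apparently normal value could conceal a substantial loss. That estimate has a narrow evidence base, so rear all three genotypes together and measure it. Compute mean EPSP over mean mEPSP for each junction, then judge the sensor against the driver. A shortfall counts even when Canton-S matches. If you find one, repeat at 25°C and check fluorescence before blaming the sensor, because heat also restricts compensation.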